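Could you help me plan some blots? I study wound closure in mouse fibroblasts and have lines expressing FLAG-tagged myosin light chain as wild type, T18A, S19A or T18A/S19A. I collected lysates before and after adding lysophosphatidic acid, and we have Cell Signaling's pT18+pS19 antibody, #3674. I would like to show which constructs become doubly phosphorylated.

Plan for bands in wild type and S19A, with none in T18A or T18A/S19A. Despite its label, #3674 detects blotted S19A carrying only the T18 phosphate, so a band cannot establish double phosphorylation. Apparent specificity in native lysates or immunofluorescence does not transfer to mutant blots.

Run all four lines on parallel Phos-tag blots, probing for total light chain and with #3674. Using FLAG-tagged wild type as your reference, score any S19A signal at the one-phosphate position as mono-phosphorylated. The pattern comes from porcine endothelium, and your band could be faint or absent if your stimulus drives little T18 phosphorylation.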